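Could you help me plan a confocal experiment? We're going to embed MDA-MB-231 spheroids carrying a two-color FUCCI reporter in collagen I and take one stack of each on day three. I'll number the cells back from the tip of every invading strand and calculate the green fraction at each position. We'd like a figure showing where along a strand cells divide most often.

Your green fraction arises from S, G2 and M cells pooled together, which may hide opposing gradients. In these strands, DNA synthesis concentrates at the rear, but cells drift forward during G2, so leaders divide most often.

Labs differ on this, so stain parallel gels for EdU and phospho-histone H3 and score both by position. If the profiles disagree, locate divisions with phospho-histone H3. For the reporter cells, replace the single stack with a time-lapse, imaging every 20 minutes for up to 20 hours, and plot the divisions you count directly at each position.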